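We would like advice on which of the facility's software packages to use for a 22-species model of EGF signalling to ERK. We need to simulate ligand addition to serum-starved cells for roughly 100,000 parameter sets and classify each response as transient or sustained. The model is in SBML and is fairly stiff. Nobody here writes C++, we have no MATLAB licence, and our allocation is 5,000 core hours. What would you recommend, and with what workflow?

I'd use libRoadRunner from Python, which reads SBML and has the stiff solver CVODE. If the facility lacks it, it installs with pip. COPASI is better if you prefer a graphical interface.

For each parameter set, reset the model, equilibrate without EGF, then add ligand and simulate two hours. Start with relative tolerance 1e-6 and absolute tolerance well below your smallest meaningful concentration. Classify by baseline-subtracted active ERK at 60 minutes relative to its peak, perhaps calling above 0.5 sustained. Label nonresponders and solver failures separately.

Pilot 1,000 sets to check timing and cutoffs, then run a job array, loading the model once per worker. Even five seconds per set totals only 140 core hours. Save the ERK traces so you can reclassify without rerunning.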